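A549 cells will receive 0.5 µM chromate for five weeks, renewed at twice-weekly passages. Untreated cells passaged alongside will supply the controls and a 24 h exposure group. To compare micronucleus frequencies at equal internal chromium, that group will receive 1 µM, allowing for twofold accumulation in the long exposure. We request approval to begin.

Most reviewers would ask about drift over ten passages, but your comparison cells age alongside the treated ones, which covers it.

My concern is the assumption that a tenth dose does what the first did. Repetition often weakens an effect while other signs of treatment persist. People retaking a social stress test can stop responding with extra brooding, although their hearts still speed up.

Your cultures could likewise look affected while holding little metal. The acute group might carry about six times their burden, confounding duration with dose.

Specifically, chromium in passaged A549 cells can plateau at around a third of the one-day level, despite renewal and reduced growth. This is unexplained and rests on limited data. Please replace the twofold allowance with a two-week pilot, measured weekly. Multiply an acute test dose by the ratio of chronic to acute burden, both corrected for background. Bracket that estimate, probably near 0.15 µM, at the chronic harvest density, and interpolate the final dose.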